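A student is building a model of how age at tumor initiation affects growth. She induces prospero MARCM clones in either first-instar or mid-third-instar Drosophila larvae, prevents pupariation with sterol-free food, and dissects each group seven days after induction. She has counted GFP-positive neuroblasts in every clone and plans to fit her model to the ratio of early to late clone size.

**1. Will her ratio be accurate?**

It will probably be too high. Early clones mostly keep growing, whereas late ones become quiescent-like, and many of their neuroblasts lose GFP while retaining Miranda.

**2. What should she fit instead?**

She should stain for Miranda, count every cell in each contiguous cluster of supernumerary neuroblasts regardless of GFP, and recalculate the ratio. One correction factor cannot serve both groups.

**3. How can she check this scoring?**

Because lineage tracing has not validated it, she should confirm that uninduced animals lack clusters and that both counts match in young clones.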